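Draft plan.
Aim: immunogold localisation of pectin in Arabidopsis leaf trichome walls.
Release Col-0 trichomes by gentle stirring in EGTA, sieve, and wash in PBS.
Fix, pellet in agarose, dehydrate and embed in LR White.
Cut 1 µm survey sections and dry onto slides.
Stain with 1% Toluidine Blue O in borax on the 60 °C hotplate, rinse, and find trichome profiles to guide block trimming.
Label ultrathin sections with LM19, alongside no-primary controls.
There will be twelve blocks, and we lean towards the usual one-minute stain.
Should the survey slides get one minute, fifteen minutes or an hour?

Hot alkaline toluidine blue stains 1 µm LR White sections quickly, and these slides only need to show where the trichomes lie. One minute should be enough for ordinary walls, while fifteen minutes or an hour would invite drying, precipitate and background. Is there any reason these walls would behave differently? Gently released trichomes may keep their cuticle largely intact, and that could slow the entry of dye into a whole cell. Here, however, the cells are embedded and sliced before they meet the stain. Every profile presents a cut wall face to hot 1% dye, with only a micrometre of depth to penetrate, however gently the cell was isolated.

EGTA might remove some pectin, which is worth remembering when interpreting the LM19 labelling. For trimming, though, a recognisable outline is enough, and thick trichome walls concentrated in a pellet should be easy to find even if their colour is modest. Longer staining could not replace lost binding sites in any case. Nor could it help the immunogold, which uses separate ultrathin sections. If a survey section shows no profiles, the knife has probably not yet reached the pellet, and the answer is to cut deeper.

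Go ahead with the twelve blocks as planned, and stain the survey slides for one minute at 60 °C before rinsing.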